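Dear student,

A membrane biochemist would naturally expect vesicles that suit the yeast linking complex HOPS to suit its relative CORVET. Yet CORVET can look inactive on them. It needs much more of one signalling lipid, and even that fails unless the surrounding lipids are also right.

Someone counting tumour cells in blood may similarly trust a stain validated on cells rich in cytokeratin. Cells with little of that protein mostly go uncounted until the staining is made brighter. In both cases, conditions set by an undemanding example turn "less" into "none".

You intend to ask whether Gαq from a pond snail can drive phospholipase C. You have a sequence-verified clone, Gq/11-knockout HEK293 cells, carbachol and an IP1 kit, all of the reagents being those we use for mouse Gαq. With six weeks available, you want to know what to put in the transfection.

Mouse Gαq is your HOPS, or your bright cell. It works with what these cells already provide, whereas the snail protein might sit at baseline and be wrongly declared incapable.

The analogy cannot identify what is missing, but nematode Gαq offers a lead. It can be silent with the chaperone RIC-8A alone or extra M3 receptor alone, and active with both. As with CORVET, meeting one need may reveal nothing.

Findings vary among laboratories, and snails may differ, so treat this as a starting point to verify. Use 3 µg Gαq, 2 µg RIC-8A and 0.6 µg M3 per 10 cm dish. In parallel, omit each helper and both, giving every mixture a partner without Gαq. Keep a mixture only if its response climbs with carbachol and exceeds that partner in three transfections.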